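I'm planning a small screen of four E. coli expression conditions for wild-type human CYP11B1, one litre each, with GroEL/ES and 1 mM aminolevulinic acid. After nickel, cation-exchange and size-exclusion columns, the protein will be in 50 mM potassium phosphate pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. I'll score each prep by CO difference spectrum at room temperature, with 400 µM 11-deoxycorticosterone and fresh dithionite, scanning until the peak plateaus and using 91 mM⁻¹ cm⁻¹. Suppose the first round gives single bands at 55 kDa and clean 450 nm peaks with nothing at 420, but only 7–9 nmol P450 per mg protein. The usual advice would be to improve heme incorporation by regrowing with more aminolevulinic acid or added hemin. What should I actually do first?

A pure 55 kDa protein with one heme should give about 18 nmol/mg, so we are seeing roughly 40 to 50% of the ideal. Regrowing makes sense if the remainder lacks heme, but the CO spectrum counts only heme that has been reduced and has bound CO. Let's see what else could hide half the signal.

Contaminants would have to make up half the protein. GroEL runs fairly close, at about 60 kDa, but that much is unlikely to survive three columns, including size exclusion. The protein assay could be biased, though a twofold error is a lot with a matched buffer blank. Conversion to P420 would have shown at 420 nm, and the extinction coefficient is unlikely to be wrong by a factor of two.

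Incomplete formation of the ferrous CO complex is harder to dismiss. Mitochondrial P450s normally receive electrons from adrenodoxin, and dithionite can reduce them slowly, while the reduced enzyme can be unstable at room temperature. Substrate and glycerol help stabilise it, but bound steroid can also hinder CO binding. Scanning to a plateau tells us only that the signal has stopped growing. If heme is lost at a rate comparable to that of complex formation, or conversion levels off partway, we could see half the expected peak without any P420. None of our measurements separates that risk from true apoprotein, and we have already supplied a generous 1 mM aminolevulinic acid.

Fortunately, the two explanations predict very different amounts of total heme. At an assumed 1 mg/mL, fully loaded protein would contain about 18 µM, whereas a real incorporation shortfall would leave about 7 to 9 µM. We can distinguish those in an afternoon, against a week or more for regrowth and purification.

I am confident that we should first run a pyridine hemochrome assay on the existing preps, although I can't predict which result it will give. We regrow for better incorporation only if total heme per milligram is also low.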